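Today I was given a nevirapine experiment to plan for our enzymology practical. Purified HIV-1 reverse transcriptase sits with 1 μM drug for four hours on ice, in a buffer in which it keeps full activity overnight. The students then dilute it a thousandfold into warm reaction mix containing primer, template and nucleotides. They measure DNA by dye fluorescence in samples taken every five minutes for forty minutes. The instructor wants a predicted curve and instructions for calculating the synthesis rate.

I would hesitate to predict a prompt restart if this were a medium change on cultured cells. There, vector cDNA synthesis can remain low for hours after a long, high dose of nevirapine. The explanation is uncertain, with retained drug, cellular effects and loss of stalled particles among the possibilities.

This reaction contains purified, stable enzyme. There are no cells to hold drug or respond to it, and no particles to decay. The dilution sets the remaining concentration at 1 nM. Using a relative rate of 1/(1 + C/K), with K roughly 0.1 μM, I get about 99% of the uninhibited rate. K depends on the assay, but a severalfold difference would hardly matter. Nevirapine binds noncovalently, so I will predict an ordinary, nearly straight rise close to the solvent control.

The usual procedure will do.

1. Students will hold one enzyme aliquot with drug and another with the same amount of solvent, side by side.
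2. They will dilute each a thousandfold into warm mix and count time from that moment. A mix without enzyme will serve as the blank.
3. At each sampling time, they will stop a portion with EDTA, add the dye and read its fluorescence.
4. They will subtract the blank and convert the signal to product using a standard curve.
5. They will fit a line over the linear range, before substrate depletion bends the curve, and report its slope as the rate.
6. They will divide the treated slope by the control slope and compare replicates to judge the uncertainty.

I expect a ratio near one. I have no reason to add a recovery phase to the fit or a next-day sample to the schedule, so the handout will show two almost overlapping lines starting at dilution.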